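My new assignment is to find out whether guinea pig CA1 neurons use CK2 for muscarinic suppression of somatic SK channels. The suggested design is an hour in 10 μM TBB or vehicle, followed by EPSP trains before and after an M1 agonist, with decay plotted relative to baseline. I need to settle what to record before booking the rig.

My baseline would already contain TBB. In juvenile rat slices at room temperature, that drug slows decay unaided, even when apamin is present. It can also leave the agonist with no visible EPSP effect while about half the somatic SK current still gets shut off. A flat normalized plot could fool me.

I can't assume guinea pigs behave likewise, especially as labs already report differing results. I'll compare pre-agonist decay in milliseconds between TBB and vehicle, keeping voltage and EPSP size alike. That can expose a shift, but won't tell me why a response disappears.

Since my question is somatic, I can measure the current. I'll use 80 μg/ml gramicidin for perforated patch, with 1 μM TTX and 10 μM XE-991 in the bath. Tails will follow 100 ms steps from −50 to +10 mV and back, first at baseline, then in agonist, then in 100 nM apamin. After subtracting the apamin trace, I'll ask whether TBB raises the surviving fraction toward 1 relative to vehicle, with confidence intervals. I'm booking the rig for voltage clamp.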